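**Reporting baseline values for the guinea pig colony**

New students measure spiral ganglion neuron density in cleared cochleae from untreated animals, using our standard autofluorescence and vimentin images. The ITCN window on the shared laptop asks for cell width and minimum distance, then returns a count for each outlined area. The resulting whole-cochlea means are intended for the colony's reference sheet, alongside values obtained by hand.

1. Check whether the window offers a threshold. The ImageJ website's version reportedly omits it and uses 0.0, giving about 1.6 detections per manually counted neuron.
2. Switch to the UC Santa Barbara version and enter 0.1, because suitable size settings alone do not prevent the excess.
3. Where you cannot rerun counts made at 0.0, multiply their whole-cochlea means by 0.63 and label them as corrected estimates.
4. Verify that lightly tested factor with blind hand counts of matching areas in all turns. Use your own manual-to-automated ratio once you have it.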